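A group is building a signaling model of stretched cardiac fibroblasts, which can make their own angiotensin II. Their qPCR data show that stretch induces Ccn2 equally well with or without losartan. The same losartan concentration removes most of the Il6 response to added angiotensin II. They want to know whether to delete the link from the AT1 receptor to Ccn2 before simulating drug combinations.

Keep the link as unresolved until losartan is shown to block angiotensin II's induction of Ccn2 itself.

To see why, let a gene's fractional induction at ligand concentration L be L/(L + H), where H is its own half-maximal dose. A competitive antagonist at concentration B, with dissociation constant K, divides effective ligand by D = 1 + B/K. Induction becomes L/(L + DH).

Suppose D is 20. A marker with H = L falls from 1/2 to 1/21, about tenfold. A gene with H = L/1000 stays at 98% of maximum, despite depending entirely on that receptor.

Blocking it requires L/D ≤ L₀, the highest dose leaving that gene near baseline. Therefore B ≥ K(L/L₀ − 1).

Find L₀ by diluting angiotensin II while measuring Ccn2. Then confirm that a nontoxic losartan dose returns Ccn2 to near baseline against a fully inducing challenge covering plausible endogenous exposure. Repeat rest, stretch and angiotensin II, each with and without losartan, and cross-check by angiotensinogen knockdown. Deleting the link is justified if stretch still induces Ccn2 fully under verified blockade.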